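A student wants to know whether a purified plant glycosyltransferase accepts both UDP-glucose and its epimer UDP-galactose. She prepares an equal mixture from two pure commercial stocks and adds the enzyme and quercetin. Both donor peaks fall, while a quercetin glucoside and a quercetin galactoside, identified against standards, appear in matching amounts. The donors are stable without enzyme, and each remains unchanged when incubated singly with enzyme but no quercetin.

Question 1. When can a donor peak fall even though the transferase does not accept that donor?

This happens when the donor degrades or is converted into the real substrate. Conversion is a particular risk in mixtures generated with an epimerase, since enough activity can survive ultrafiltration to funnel every isomer into the one being consumed.

Question 2. Could that explain this student's observations?

No. She combined pure stocks, so there was no epimerase step from which activity could carry over. Each donor also stays unchanged with the transferase preparation alone, which excludes both a contaminating epimerase and spontaneous interconversion. Her enzyme-free control excludes background breakdown. She has no need for an epimerase removal step or a carryover assay.

Question 3. What should she conclude, and how should she report it?

She should read the chromatograms in the ordinary way and conclude that both donors are accepted. She can convert peak areas to concentrations using her standards, then report each donor's loss beside the gain in its corresponding glycoside, stating the incubation time and conditions.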